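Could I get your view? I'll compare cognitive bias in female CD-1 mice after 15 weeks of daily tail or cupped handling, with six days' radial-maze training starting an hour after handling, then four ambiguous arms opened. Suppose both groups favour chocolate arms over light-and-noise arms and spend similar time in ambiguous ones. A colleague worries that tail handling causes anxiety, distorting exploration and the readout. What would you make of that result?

I start with what time in an arm responds to: the mouse's expectation of reward or threat, its attraction to novelty and its general willingness to move. Tail handling can increase anxiety, so your colleague's mechanism is reasonable. But handling is the treatment, and an anxious mouse avoiding uncertain places is largely the effect you are trying to detect. It would become a distortion if mice froze, explored very little or failed to learn. Both groups favouring chocolate over light-and-noise arms argues against impairment on that scale. Anxiety should also reduce time in ambiguous arms, so to explain equal times it would need an opposing effect of about the same size. I see no reason to expect that, and total arm entries would reveal a large difference in activity.

Next I ask what I would see if the mice made no judgement about the ambiguous arms at all. They might explore them simply because they are newly opened, also giving similar times. Novelty probably contributes, and if it dominated it could hide a modest bias. The learned preference shows that the locations have acquired different values, though it does not prove that those values generalise. Your existing data can address this, because ambiguous arms near the chocolate should attract more time than those near the aversive arms. Pooling all four could obscure that pattern, so I would examine them separately. This concerns how small an effect the test can detect, and gives me no positive reason to suspect a hidden one.

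I would read the result as showing that both groups learned the discrimination and that tail versus cupped handling produced no detectable difference in cognitive bias on this test in female CD-1 mice. Your colleague's concern does not overturn that reading. It remains compatible with handling affecting other measures, such as willingness to approach the handler.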